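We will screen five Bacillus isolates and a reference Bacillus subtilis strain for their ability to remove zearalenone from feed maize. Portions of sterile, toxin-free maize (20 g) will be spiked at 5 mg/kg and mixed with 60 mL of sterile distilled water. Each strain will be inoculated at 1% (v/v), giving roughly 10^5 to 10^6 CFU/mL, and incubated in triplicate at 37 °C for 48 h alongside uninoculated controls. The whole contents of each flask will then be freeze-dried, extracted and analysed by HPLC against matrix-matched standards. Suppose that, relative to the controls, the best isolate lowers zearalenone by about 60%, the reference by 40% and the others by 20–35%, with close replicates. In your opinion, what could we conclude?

One possibility is that the weaker strains simply failed to grow. Sterile maize in three parts water at 37 °C, however, offers starch, protein and no competitors, and 10^5 to 10^6 CFU/mL is an ample inoculum for 48 h. Zearalenone at 5 mg/kg of maize is unlikely to inhibit Bacillus appreciably. Every strain also lowered the toxin relative to the controls, which argues against outright failure. Growth may differ somewhat, but the ability to grow in maize is part of the performance being screened.

A second possibility is that the toxin merely adsorbed to cells, which would mislead an assay of supernatant alone. Here the whole flask is dried and extracted, so cells and solids are included, and organic solvent should recover most reversibly bound toxin. Uninoculated controls account for handling and nonbiological losses, while matrix-matched standards address the analytical response. Fermentation could shift recovery modestly, but recovery would have to fall by more than half to explain the best result, which is unlikely.

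The remaining issue is what the zearalenone becomes. Loss of the parent peak could reflect breakdown to harmless products, reduction to estrogenic zearalenols, or formation of conjugates that may release the toxin in the gut. This limits claims about safety but does not alter the ranking for removal.

The results would support the conclusion that all six strains reduce extractable zearalenone in maize under these conditions, most likely through biotransformation. The best isolate outperforms the reference, removing about 60% against 40% and leaving roughly 2 rather than 3 mg/kg if the controls retain the full spike. The other four are less effective than the reference, although those near 35% are close to it. The best isolate is the one to take forward, with product identification and an estrogenicity assay needed before the maize is described as detoxified.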